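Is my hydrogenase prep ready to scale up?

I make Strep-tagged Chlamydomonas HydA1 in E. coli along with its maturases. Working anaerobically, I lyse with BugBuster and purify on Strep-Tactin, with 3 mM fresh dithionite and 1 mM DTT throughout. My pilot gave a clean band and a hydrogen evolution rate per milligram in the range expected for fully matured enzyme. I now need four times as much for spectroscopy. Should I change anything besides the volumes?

No, scale up what you have. The time to question a detergent reagent is when you are extracting a multisubunit [FeFe]-hydrogenase, particularly if it purifies well but barely turns over. In that case, sonication under argon in buffer containing DTT, plus FMN for a flavin-containing complex, is the better default.

Your protein is HydA1, a single-subunit enzyme that stays highly active after BugBuster lysis, as your own assay confirms. You have no missing activity for a different lysis method to recover, and HydA1 has no flavin to replenish.

Keep the same ratio of reagent to cell mass, increase the resin in proportion, and continue handling everything anaerobically. Try not to let the larger volume stretch out the loading time. Keep the DTT, and make up the dithionite on the day, because HydA1 reportedly loses activity faster without it even when oxygen is excluded. Finally, measure activity per milligram in the extract and eluate as usual. If the large batch matches your pilot, take it to the spectrometer.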